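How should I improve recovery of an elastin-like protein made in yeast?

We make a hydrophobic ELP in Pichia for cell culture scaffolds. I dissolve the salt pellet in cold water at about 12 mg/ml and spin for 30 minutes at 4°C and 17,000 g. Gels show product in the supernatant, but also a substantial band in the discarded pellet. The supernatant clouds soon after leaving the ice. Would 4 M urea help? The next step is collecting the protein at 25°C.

Best answer: Try a 2-minute spin first. Your ELP may be starting to aggregate at 4°C, where most stays suspended but longer runs pellet more. Urea at 4 M can lift the transition above 50°C, ruining your collection step.

Expect to lose roughly a fifth with brief spins and a third with your current one, though evidence beyond one construct is lacking. Spin aliquots for 2–30 minutes, quantify both fractions on gels, and calculate pellet ELP divided by total ELP, correcting for volume and dilution. Use the shortest run that removes contaminants.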